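On a flow cytometer, normal mouse immune cells stained for the protein LRRK2 can overlap cells that lack its gene altogether. The same stain works on human cells. Mice probably just make too little for it, and animals carrying extra gene copies give a clear signal.

The inhibitor PR-957 is used to measure one subunit's contribution to the proteasome, which degrades proteins. A dose calibrated on a sensitive subtype incompletely blocks another, possibly because a neighbouring subunit alters the site, and the contribution reads low. In both assays, conditions fixed on the most obliging target understate what is present in others.

**Worked case**

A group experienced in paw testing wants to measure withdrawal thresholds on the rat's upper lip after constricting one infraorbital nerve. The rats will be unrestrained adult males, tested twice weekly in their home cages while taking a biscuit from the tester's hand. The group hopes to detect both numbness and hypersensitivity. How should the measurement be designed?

The target is new, while the group's sense of an adequate stimulus comes from an old one. Any responder needing more than that accustomed strength will be scored as inactive. The feeding rat's lip may resemble the less sensitive proteasome, in which case paw filaments would make healthy skin appear numb. As with the inhibitor, and unlike the stain, the natural remedy is a stronger input.

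The nearby chin offers a starting point. When rats are trained to rear and eat continuously, its thresholds average 16–32 g, demanding filaments up to 40 g instead of 15 g. The upper lip may differ, so train for about twelve days, pilot upwards from weak filaments, and require three baselines with room above and below. Assess each side against those baselines and shams. On the chin, the uninjured threshold can rise after surgery, so a side difference alone should never be accepted as hypersensitivity.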